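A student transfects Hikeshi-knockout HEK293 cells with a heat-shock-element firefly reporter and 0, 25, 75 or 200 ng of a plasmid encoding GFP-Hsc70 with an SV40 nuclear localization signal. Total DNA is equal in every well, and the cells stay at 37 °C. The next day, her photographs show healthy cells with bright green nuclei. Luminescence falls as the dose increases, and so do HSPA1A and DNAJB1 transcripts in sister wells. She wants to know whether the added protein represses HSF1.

**Question 1. How do readings like these arise?**

HSF1, which is mostly nuclear, binds heat shock elements and drives transcription of both the reporter and its own target genes. The resulting firefly luciferase gives light for as long as it stays active. Light is therefore roughly proportional to the enzyme's synthesis rate multiplied by its active lifetime. Hikeshi normally carries Hsc70 into the nucleus, where the chaperone restrains HSF1. Losing Hikeshi weakens that restraint, so the reporter can be active even without heat.

**Question 2. When would an Hsc70 titration mislead, and is this such a case?**

It can mislead when the chaperone has no good route into the nucleus. Ordinary Hsc70 added to Hikeshi-deficient cells stays mostly in the cytoplasm, and the signal can go up. A plausible but untested reason is that it keeps cytoplasmic luciferase active for longer.

This student's protein carries an SV40 signal, so importin-α/β takes it in without Hikeshi. The green nuclei confirm that it has arrived. Chaperone and target share a compartment, and she can read her dose response in the ordinary way without redesigning anything.

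**Question 3. How should she analyze the data, and what can she conclude?**

She should subtract the background of untransfected wells, average the technical replicates, and divide each dose's reading by the zero-dose reading from the same transfection. She should then plot those ratios against dose, showing the variation between independent transfections.

For each transcript, she should subtract the reference gene's Ct from the target's Ct to get ΔCt, subtract the zero-dose ΔCt to get ΔΔCt, and report 2^(−ΔΔCt).

Light and endogenous HSF1 targets fall together, and the transcript measurements do not depend on luciferase folding. She can conclude that her construct represses HSF1 activity in these unstressed cells.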